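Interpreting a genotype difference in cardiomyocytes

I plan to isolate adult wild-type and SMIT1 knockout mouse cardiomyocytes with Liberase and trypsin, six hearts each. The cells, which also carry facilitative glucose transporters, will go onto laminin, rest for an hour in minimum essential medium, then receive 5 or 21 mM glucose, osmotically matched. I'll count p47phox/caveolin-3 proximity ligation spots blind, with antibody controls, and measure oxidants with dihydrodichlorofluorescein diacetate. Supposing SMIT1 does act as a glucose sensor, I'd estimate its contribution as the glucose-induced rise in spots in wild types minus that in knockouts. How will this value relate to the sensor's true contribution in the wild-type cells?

The subtraction works if deleting SMIT1 removes the sensing route while leaving the glucose challenge intact. Since SMIT1 is itself a transporter, it is worth asking whether knockout cells would simply take up much less glucose, making a weaker stimulus look like a missing sensor.

For that to happen, SMIT1 would have to carry a substantial share of glucose entry. It is primarily a sodium/myo-inositol cotransporter with low affinity for glucose, whereas bulk uptake in cardiomyocytes runs through GLUT4 and GLUT1, which the knockouts retain. Both genotypes also sit in the same 21 mM glucose. Losing SMIT1 should therefore make little difference to overall supply. The small sodium-coupled flux that does disappear is part of the proposed sensing mechanism, so it belongs in your estimate.

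Taking the rise from 5 to 21 mM within each genotype removes baseline differences in spot counts, and osmotic matching accounts for tonicity. Any SMIT1-independent response occurs in both groups and cancels. For example, a rise of ten spots per cell in wild types and two in knockouts would assign eight spots, or 80% of the response, to SMIT1. Calculate the rise for each heart, giving six values per genotype, and use the oxidant signal as functional corroboration.

Your value should approximately equal SMIT1's true contribution to the glucose-induced rise in wild-type cells, within the sampling error of those hearts.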